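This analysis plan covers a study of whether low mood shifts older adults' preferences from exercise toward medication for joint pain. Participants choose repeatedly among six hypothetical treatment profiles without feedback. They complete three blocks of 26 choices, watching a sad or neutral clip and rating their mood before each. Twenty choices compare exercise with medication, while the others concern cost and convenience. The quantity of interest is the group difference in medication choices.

All 20 exercise-versus-medication choices will appear in block 1, whose group contrast will be the preregistered primary test. Repeated clips can sustain reported sadness while their effect on decisions fades, so distributing these choices evenly could sacrifice a third to a half of the effect. Cost and convenience comparisons will follow and be interpreted as possible underestimates. Because the expected loss is uncertain, a pilot will repeat the critical choices in every block and plot the group differences. Mood ratings will not count as evidence that the behavioral effect persisted.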